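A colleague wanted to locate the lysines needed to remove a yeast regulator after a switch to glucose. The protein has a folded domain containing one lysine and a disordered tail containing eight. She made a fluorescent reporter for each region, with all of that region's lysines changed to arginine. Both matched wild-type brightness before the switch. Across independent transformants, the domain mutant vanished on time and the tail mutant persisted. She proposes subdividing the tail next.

Her plan is sound. Normal disappearance can mislead when a folded domain carries many substitutions, because some may cancel the stabilizing effect of another. In that case, its lysines need retesting individually. This domain has just one lysine, so her construct already is the individual test, with no accompanying changes to conceal anything. That lysine is not required for removal when the others are present. She should divide the tail's eight lysines into smaller groups, score persistence at the same time after the switch, and follow whichever group retains the signal.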